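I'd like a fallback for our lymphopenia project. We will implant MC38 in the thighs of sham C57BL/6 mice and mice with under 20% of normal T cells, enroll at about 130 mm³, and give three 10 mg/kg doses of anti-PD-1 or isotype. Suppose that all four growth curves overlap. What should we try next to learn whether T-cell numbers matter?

In that event, your healthy controls would have failed too. A comparison can't expose a weakness when nobody succeeds, and making the task very easy can be just as unrevealing, because then everybody does.

Overlapping curves would therefore not clear lymphopenia, as there would be no benefit for it to remove. Retreating to just-palpable tumors may bring back a response in both hosts, since the leftover T cells can apparently manage those. Anti-PD-1 alone can miss the defect at either end.

First check a range of starting sizes in both hosts, keeping 100–200 mm³ among them. Results are mixed, and several laboratories do get responses there.

If the hosts still match, give all four arms 12 Gy locally and a single 4 mg/kg intraperitoneal dose of cisplatin at 100–150 mm³, then your antibody doses two, five and eight days later. This probably releases antigen and makes T-cell expansion in the draining nodes the bottleneck, so that shams can benefit where depleted mice cannot. Run it small first, and proceed only if anti-PD-1 clearly improves on chemoradiotherapy alone in shams.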